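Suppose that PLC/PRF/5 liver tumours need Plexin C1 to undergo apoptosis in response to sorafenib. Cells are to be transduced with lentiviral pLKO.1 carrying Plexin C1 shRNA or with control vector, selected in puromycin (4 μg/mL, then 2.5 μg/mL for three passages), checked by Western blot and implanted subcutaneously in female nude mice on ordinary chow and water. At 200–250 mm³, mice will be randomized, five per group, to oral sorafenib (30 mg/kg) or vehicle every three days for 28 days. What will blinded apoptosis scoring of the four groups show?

The pLKO.1 vector integrates into the genome and expresses its hairpin continuously from a U6 promoter, so it needs no inducer in the food or water. Puromycin selection ends at implantation, but daughter cells inherit the construct, and a knockdown confirmed by Western blot should generally persist over these weeks.

Blinded scoring should therefore show the most apoptosis in control-vector tumours treated with sorafenib. Both vehicle groups should have low, baseline scores. Plexin C1 knockdown tumours given sorafenib should score well below the treated controls and close to their own vehicle group, perhaps slightly above it if some protein remains. Losing Plexin C1 will blunt the drug-induced rise in apoptosis.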